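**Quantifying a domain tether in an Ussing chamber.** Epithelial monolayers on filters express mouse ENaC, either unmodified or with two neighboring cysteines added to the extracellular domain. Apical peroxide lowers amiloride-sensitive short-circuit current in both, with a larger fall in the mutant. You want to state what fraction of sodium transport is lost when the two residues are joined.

Try 1 µM apical copper sulfate for about 40 seconds on fresh filters, and include both single mutants alongside wild type and the double. This mild pulse can link the residues without inhibiting controls. Peroxide can suppress current through just one engineered thiol, so a wild-type comparison may exaggerate the tether's contribution.

Screen separate filters with 10 mM DTT for two to five minutes to detect existing bonds. If you find them, reduce and rinse first. After copper, exchange the bath promptly. A tether's effect should appear only in the double mutant, remain after rinsing and reverse with one minute of 10 mM DTT.

For comparison, use 0.045% peroxide for three minutes, rinse for one and reduce for two. Excess single-mutant inhibition that DTT leaves behind indicates side oxidation.

Choose the reagent that affects controls least. Taking R as the fraction of amiloride-sensitive current retained, the monolayer's loss from linking is roughly 1 − (R_double × R_wildtype)/(R_single1 × R_single2). The copper dose comes from one pair in oocytes, so try wild-type filters first.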